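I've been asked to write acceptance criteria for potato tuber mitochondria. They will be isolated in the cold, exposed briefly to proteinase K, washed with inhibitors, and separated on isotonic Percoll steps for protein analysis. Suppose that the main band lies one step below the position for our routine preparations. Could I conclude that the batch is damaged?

I would be reading a change in density as a change within the particle, after a treatment aimed at its outside. Yet something can also sink because it has lost a light attachment.

Acanthamoeba mitochondria move from 25%/35% to 35%/50% Percoll after proteinase K while keeping both membranes, probably because buoyant fragments of other organelles come away. I don't know whether potato mitochondria do this. If so, rejecting low bands would discard sound material, possibly our cleanest.

Position alone will therefore count as evidence of neither damage nor purity. I'll require digested and undigested portions on parallel gradients, with a bottom layer dense enough to catch a shifted band. We'll compare mitochondrial and contaminant markers at both interfaces, and examine the membranes by electron microscopy or protease protection. A lower band that passes those checks will be accepted.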